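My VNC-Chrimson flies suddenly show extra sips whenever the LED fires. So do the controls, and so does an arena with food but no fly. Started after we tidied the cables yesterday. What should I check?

This is almost certainly electrical pickup from the LED circuit, since you get sips without a fly. The sensor measures tiny capacitance changes, and switching the LED current can produce steps that the software counts as sips. Most likely, an LED power lead is now bundled alongside a sensor cable. Undo the ties and separate the two by 10 to 20 cm, crossing at right angles where they must meet. Uncoil any slack, twist each LED supply wire with its return, and move the driver away from the boards.

If that doesn't cure it, look for a ground or connector that was pulled loose, and reseat everything with the power off. Then check whether any plugs moved. A different power strip or USB hub can introduce supply noise or a ground loop, so restore the old arrangement, or try recording on a laptop running on battery.

Test each change using food but no fly, with about 20 timed pulses at your usual intensity, and watch the raw trace. Spikes at light onset and offset suggest switching pickup, while noise throughout the pulse suggests pulse-width dimming or a supply problem. To confirm that it's electrical, block the light with black card while the LED still fires, and the artefact should remain. If rerouting and reseating aren't enough, swap the sensor cable in case it was pinched, then try a separate LED supply and shielded leads grounded at one end.

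Before loading flies, check that every channel gives zero sips with all the LEDs firing together, then tape the cables down and photograph the layout. A short no-fly run each day will catch any recurrence.

I'd repeat anything recorded since the tidy. Subtracting the controls won't reliably rescue it, particularly in closed loop, where false sips can trigger more light and change the stimulation each fly receives. Your earlier data should be fine.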